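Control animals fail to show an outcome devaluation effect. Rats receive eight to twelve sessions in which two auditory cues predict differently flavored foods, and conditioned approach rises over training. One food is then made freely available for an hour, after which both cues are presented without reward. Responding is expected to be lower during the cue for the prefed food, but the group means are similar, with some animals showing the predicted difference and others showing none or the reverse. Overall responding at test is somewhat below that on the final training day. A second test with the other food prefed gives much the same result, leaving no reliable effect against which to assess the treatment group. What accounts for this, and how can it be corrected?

Most likely the foods are too similar, so satiety spreads to both or the rats never learn which flavor each cue predicts. Use more distinct outcomes, such as grain pellets and 20% sucrose solution, with cue assignments counterbalanced.

The quickest check is to prefeed one food for an hour, then offer both for ten minutes, reversing the prefed food another day. If rats do not avoid the prefed food, the devaluation itself has failed. Substantial intake during prefeeding points to similar foods, while low intake calls for familiarization with the feeding cages. If each rat always chooses the same food, preference is masking the effect, and palatability needs matching.

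If consumption is selective, the cues may be confusable or the test insensitive. Use distinct sounds, such as tone and white noise, test immediately after prefeeding, and analyze the first two to four presentations of each, before extinction erases the difference. Subtract pre-cue responding and average each rat's two tests to cancel cue bias, with a retraining day between them. Habit is unlikely after this amount of Pavlovian training.

Pilot these changes in controls. If satiety still fails, pair one food with lithium chloride over two or three cycles, giving the other equal unpaired exposure. This usually produces stronger devaluation, but cannot readily be reversed for a second test.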